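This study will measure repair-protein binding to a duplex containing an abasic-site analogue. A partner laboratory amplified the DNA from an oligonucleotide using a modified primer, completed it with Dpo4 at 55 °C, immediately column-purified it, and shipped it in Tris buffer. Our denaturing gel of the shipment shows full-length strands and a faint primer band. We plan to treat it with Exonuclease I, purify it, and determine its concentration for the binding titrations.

A concentration read straight after digestion and cleanup would overstate the template if primer dimers had formed. That risk arises when leftover primers cool to 37 °C alongside Dpo4 and dNTPs, yielding duplexes that the exonuclease cannot digest. Our material was column-purified directly after bypass, however, so nothing remains to extend its primers.

We will therefore proceed as planned. We will add ThermoPol buffer to 1X, digest with Thermolabile Exonuclease I at 37 °C for 4 minutes, heat-inactivate, purify, and quantify. No additional cleanup is needed before digestion.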